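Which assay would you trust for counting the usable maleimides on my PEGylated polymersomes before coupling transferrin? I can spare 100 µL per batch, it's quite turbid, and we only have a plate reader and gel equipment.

I'd trust a reverse Ellman's assay, with the polymersomes removed before the colour is developed. You add a known excess of thiol and measure what remains, so turbidity never enters the reading.

1. Estimate the nominal maleimide concentration from your formulation, allowing for roughly half facing inwards.
2. Mix duplicate 40 µL samples with equal volumes of fresh thiol, at two to three times the expected maleimide concentration. Use degassed phosphate buffer at pH 6.8 to 7.0 with 1 mM EDTA. Glutathione is a good choice because its charge keeps it from readily crossing the membrane.
3. Prepare a thiol-only control and, ideally, maleimide-free polymersomes, to account for oxidation and adsorption. Leave everything for 30 to 60 minutes at room temperature.
4. Dilute to 150 µL and spin through prerinsed 30 kDa centrifugal filters. If you have no microcentrifuge, read the suspension before and after adding the reagent and subtract, accepting poorer precision.
5. Mix 100 µL filtrate with 100 µL of 0.5 mM Ellman's reagent in 0.1 M phosphate at pH 8. Read at 412 nm after 15 minutes against glutathione standards. The thiol lost relative to the control equals your accessible maleimide.

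At these volumes you need roughly 50 µM maleimide or more in the original sample. Below that, use the same procedure with a fluorogenic thiol assay, if your reader does fluorescence.

Treat the result as an upper limit, because glutathione reaches sites that an 80 kDa protein cannot. To see what will really couple, react the remaining 20 µL with thiolated transferrin and run SDS-PAGE beside known transferrin amounts. Quench half of that aliquot with excess thiol first as your negative control, then compare the free transferrin bands. This is also your best fallback if the thiol difference is too small to measure. If the count is good but freshly thiolated transferrin barely couples, neighbouring PEG may be shielding the maleimides, so try putting them on a clearly longer PEG block than the rest.

Run the assay on the day you couple, since maleimides hydrolyse during storage in water, especially above pH 7.5.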